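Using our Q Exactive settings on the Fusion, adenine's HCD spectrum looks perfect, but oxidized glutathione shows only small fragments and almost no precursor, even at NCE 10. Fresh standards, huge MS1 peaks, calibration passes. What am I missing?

My best bet is the MS2 first mass, especially if you copied a start of m/z 50. With Orbitrap detection, the Fusion can lose HCD ions above roughly five times the first mass, probably through poor transmission. Adenine at 136 fits within that range, but oxidized glutathione's precursor and large fragments do not, which mimics excessive fragmentation.

This may not hold on every Fusion, so infuse the standard and compare first masses of 50, 85, 100 and 125, keeping energy and ion filling settings constant. If the heavy ions recover in absolute intensity, use about 85 for your general method and give this compound its own range, starting near 125. Collect smaller fragments in a separate scan from 50.

Also check the scan header and charge state. Oxidized glutathione gives m/z 613.159 when singly charged and 307.083 when doubly charged, and the latter fragments much more readily. NCE is scaled by charge, so treating 307 as singly charged gives it extra energy. Set the charge explicitly, and make sure that a target table or stepped setting is not overriding your 10. Confirm that the MS2 range extends above 613, since an automatic range based on the wrong charge would cut off the larger fragments, including 355 and 484.

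If that does not fix it, acquire each precursor at HCD 0, or the lowest allowed, with quadrupole isolation and a fixed range of about m/z 125 to 650. If the precursor survives, increase the energy in steps of 2 to 5 and choose the value that reproduces your Q Exactive spectrum.

If it is still missing, it may be fragmenting during isolation or transfer, since copied settings need not be equally gentle on the Fusion. Adenine is a poor control because it tolerates far more energy. Compare quadrupole and ion trap isolation, and widen the window to 3 or 4 m/z, because narrow trap isolation can destroy or eject fragile ions. Your huge MS1 peaks make the source an unlikely culprit.

As a fallback, try ion trap CID around 30%, with Orbitrap detection. If MRFA also shatters at minimal HCD energy, ask the engineer to check the ion routing multipole pressure and transfer offsets, even though mass calibration passes.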